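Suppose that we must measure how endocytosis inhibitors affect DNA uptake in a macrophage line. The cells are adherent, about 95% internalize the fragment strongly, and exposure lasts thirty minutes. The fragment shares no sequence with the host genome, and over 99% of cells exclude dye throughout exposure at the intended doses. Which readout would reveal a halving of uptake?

Background amplification from the genome is no obstacle, since the target is foreign. A pooled extract does, however, merge cells that might respond differently, much as averaging a block of reaction times probably blurs a brief slowing with the adaptation that follows.

For that to mislead, the other cells must contribute enough to rival the responders. Where only 1% take up DNA, inhibitors can inflate bulk qPCR some 5- to 30-fold despite stripping, apparently by making the majority leaky. Here the responders are the majority, and outnumber damaged cells about a hundred to one or more.

Ordinary bulk qPCR is therefore suitable. Digest with DNase and then proteinase K, quantify the fragment against a genomic reference, and compare with solvent controls. Assign a route when independent inhibitors reproducibly lower the signal.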